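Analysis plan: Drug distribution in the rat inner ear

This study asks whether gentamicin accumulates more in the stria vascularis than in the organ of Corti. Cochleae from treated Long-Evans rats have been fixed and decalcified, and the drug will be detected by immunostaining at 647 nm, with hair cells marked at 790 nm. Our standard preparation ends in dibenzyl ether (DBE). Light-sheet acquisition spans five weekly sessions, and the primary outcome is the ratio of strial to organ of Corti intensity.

The outcome has the stria in its numerator, and the last session falls a month after the first. In mouse cochleae, DBE storage beyond one to two weeks produces nonspecific strial fluorescence in both our channels, most reliably at 790 nm. It can surpass true staining and would mimic drug accumulation. Randomised acquisition would merely spread this error, and subtracting adjacent background would miss it.

Each session will therefore have its own batch, begun three days earlier. Samples will pass through 20, 40, 60, 80 and 100% ethanol for an hour each, then fresh 100% overnight. They will receive 2:1 dichloromethane and ethanol for three hours, two 15-minute dichloromethane washes, and about a day in DBE. Incubations will be stationary to protect the organ of Corti, apart from occasional inversion during dehydration.

Only images acquired within seven days of entering DBE will enter the primary analysis. This cutoff rests on qualitative mouse observations and is unverified in rats. We will plot regional intensity against storage time for each channel in controls lacking primary antibody, and shorten the cutoff if strial values climb sooner.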